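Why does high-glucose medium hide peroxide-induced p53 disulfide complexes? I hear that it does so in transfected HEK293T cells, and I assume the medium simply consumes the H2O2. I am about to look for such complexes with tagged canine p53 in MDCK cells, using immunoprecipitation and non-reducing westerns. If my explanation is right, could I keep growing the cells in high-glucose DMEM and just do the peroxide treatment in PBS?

Scavenging by the medium is not the cause, and treating in PBS does not restore the signal. In HEK293T cells overexpressing p53, a bolus gives no clear complexes after high-glucose culture and roughly diamide-level amounts after low-glucose culture.

The real reason is unresolved. Glucose might provide NADPH for the thioredoxin and glutathione systems to undo disulfides as they form. Alternatively, low glucose might stress cells and encourage oxidation.

The effect has not been established in MDCK cells, so compare growth media directly. Split one culture into 4.5 and 1 g/L glucose, allowing overnight adaptation for some dishes and several days for others. Give each condition no treatment, H2O2 or diamide for about 15 minutes. Block thiols, immunoprecipitate and blot with and without reductant, counting only reducible high-mass bands that exceed the corresponding untreated control.

Should peroxide induce bands in both media, stay with your present DMEM. Should only diamide succeed, try glucose oxidase as a continuous peroxide source. Should peroxide succeed only at 1 g/L, work in that medium and report both findings with their glucose concentrations.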